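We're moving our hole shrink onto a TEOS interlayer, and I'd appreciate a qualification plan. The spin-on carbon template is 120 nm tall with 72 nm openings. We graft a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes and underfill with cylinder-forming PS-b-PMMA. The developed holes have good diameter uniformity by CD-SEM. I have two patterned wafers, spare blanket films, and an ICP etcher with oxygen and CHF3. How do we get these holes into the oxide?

First, sacrifice part of one developed wafer for cross-sectional TEM and measure from the bottom of the opening to the TEOS. That distance controls the whole transfer, and CD-SEM cannot supply it.

Be prepared for tens of nanometers of polymer. Your brush can give PS-wetting carbon walls while leaving a PMMA-wetting floor. Although that sounds ideal for anchoring the cylinder, the floor recruits a PMMA layer of its own, and the PS halves of those chains build a plug above it. An etch sized for the brush would barely dent this, and more acetic acid won't help.

While waiting for TEM, cut brushed and unbrushed coupons from both blanket films. Spin on lamellar PS-b-PMMA to 1.25 times its natural period, anneal, and view the terraces optically. When PS covers the free surface, a PS-wetting substrate favors whole periods and produces islands. A PMMA-wetting substrate favors half-integer periods and produces holes. Use the bare TEOS as your known PMMA-wetting control, since the free surface loses much of its preference at high temperature.

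If the walls prefer PS and the floor prefers PMMA, plan around a thick plug. You could also try shifting the floor toward neutral or PS wetting, though only simulations support that fix and you would need another section to confirm it. If the walls prefer PMMA, this prediction is untested, so rely on the TEM.

Next, calculate the directional oxygen time by dividing the measured residue, brush included, by the etch rate within the holes. Sectioning a partly etched piece will give that rate. Add overetch and check that the remaining mask can last through the oxide step.

Finally, run oxygen followed by CHF3, strip, and measure opening and diameter in the TEOS. A properly cleared plug need not cost you the shrink. Take a fresh section if you alter the template dimensions, fill level or brush bake.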